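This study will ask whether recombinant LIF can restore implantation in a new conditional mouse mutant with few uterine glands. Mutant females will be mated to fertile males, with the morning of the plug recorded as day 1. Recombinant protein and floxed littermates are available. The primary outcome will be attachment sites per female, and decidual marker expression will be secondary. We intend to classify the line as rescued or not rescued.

Mutants will be allocated to day 4 LIF, day 5 LIF or vehicle. Day 4 treatment works in some gland-defective lines, but a uterus that approaches receptivity late can respond on day 5 after failing on day 4. A single day could therefore misclassify this line, whose timing is unknown.

All groups will be scored on day 6 after 100 µL of intravenous 1% Chicago Blue in saline. Horns without sites will be flushed for blastocysts. We will apply these rules in order.

1. If vehicle-treated mutants attach well, LIF will be judged unnecessary for attachment.
2. Otherwise, day 4 will be retained if it works.
3. Day 5 will be chosen if it outperforms both other groups.
4. If neither works and blastocysts are present, we will confirm LIF activity and consider induced diapause.

Normal site numbers can conceal poor decidualization, so Bmp2, Wnt4 and vessel entry into the primary decidual zone will be assessed at matched times since attachment. We will report attachment and decidualization as separate conclusions, each with its injection day.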